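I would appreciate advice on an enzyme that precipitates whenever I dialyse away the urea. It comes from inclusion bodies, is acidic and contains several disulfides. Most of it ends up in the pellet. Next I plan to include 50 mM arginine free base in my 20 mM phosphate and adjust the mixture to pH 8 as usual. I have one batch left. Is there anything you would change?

Yes, do the adjusting before the arginine goes in. Then add 8.71 g/L and let the pH climb, probably to 10–10.5. The climb may supply some of the protection you want, which adding acid would undo.

Hold back most of your batch. Dialyse one small bag against that buffer and another against a portion returned to pH 8, in separate cold baths. Assay both at identical pH and use whichever yields more total activity, as this behaviour is not known to be general. Limit the time in alkali, and avoid it if your enzyme is sensitive.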